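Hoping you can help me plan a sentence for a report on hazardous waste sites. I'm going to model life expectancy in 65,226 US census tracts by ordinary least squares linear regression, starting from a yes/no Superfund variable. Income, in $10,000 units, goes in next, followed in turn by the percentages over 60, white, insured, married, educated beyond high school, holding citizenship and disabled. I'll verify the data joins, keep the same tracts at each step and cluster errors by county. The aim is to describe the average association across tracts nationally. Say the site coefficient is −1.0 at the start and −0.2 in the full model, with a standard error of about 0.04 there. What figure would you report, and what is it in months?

With life expectancy measured in years, the starting coefficient corresponds to 12 months and the fully adjusted one to 2.4 months. Because the tracts stay the same, the 9.6-month shrinkage comes from adjustment rather than a changing sample. The remaining estimate is five standard errors from zero, with a 95% interval of about −0.28 to −0.12 years, or 1.5 to 3.3 months lower.

One concern is curvature. Life expectancy probably gains less from each extra $10,000 at high incomes, and percentages such as insurance coverage crowd against a ceiling. A straight-line model will therefore miss some variation, but that alone does not distort the site coefficient. The missed pattern must also differ systematically between site and non-site tracts. As a rough illustration, a one-year misfit affecting five percentage points more of the site tracts would shift the coefficient by 0.05 years, or 0.6 months. Erasing the association would take four times that imbalance, after eight covariates have already been included. A modest shift is plausible, and a spline for income would show it, but nothing given suggests that the linear summary fails as a national average.

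A second concern is that disability and income could partly be consequences of living near a site, so adjusting for them might remove some real harm. That would matter for a causal claim. The stated aim is descriptive, however, and it is met by naming the adjustments and keeping the statement about tracts.

The figure to report is −0.2 years, or about 2.4 months, with the crude figure as context. A suitable sentence is: "Across 65,226 US census tracts, life expectancy in tracts with a Superfund site averaged about 2.4 months lower (95% confidence interval roughly 1.5 to 3.3 months) after adjustment for income, age, race, insurance, marriage, education, citizenship and disability, compared with 12 months lower before adjustment."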